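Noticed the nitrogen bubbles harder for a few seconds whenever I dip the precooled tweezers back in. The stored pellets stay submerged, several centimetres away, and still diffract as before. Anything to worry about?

No, that's normal. Tweezers warm a little whenever they leave the nitrogen, and heat travels down from the handle, so they boil off some liquid on returning. Submerged pellets several centimetres away stay at 77 K, as your unchanged diffraction suggests. Just let the extra bubbling settle before you touch a pellet.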